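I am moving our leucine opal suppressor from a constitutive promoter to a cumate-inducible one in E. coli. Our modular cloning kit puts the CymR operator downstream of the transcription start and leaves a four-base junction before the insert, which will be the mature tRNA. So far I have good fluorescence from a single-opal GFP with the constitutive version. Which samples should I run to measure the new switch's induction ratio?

Add a second construct before you plan the plate. Your kit leaves both operator and junction RNA ahead of the tRNA. RNase P cannot be relied on to clear a foreign leader, so your ratio could end up being background divided by background.

Keep the operator where it is, and have a hammerhead ribozyme and the tRNA synthesized as one seamless part. This puts the kit's junction upstream of the ribozyme, where extra bases are tolerated. Design the ribozyme's 5′ arm to pair with the tRNA's opening bases, placing cleavage exactly before its first nucleotide. Close the part with a processable trailer and a terminator.

Run the direct fusion, the ribozyme version and a catalytically inactive version with and without cumate, alongside your constitutive control. For each, divide induced by uninduced fluorescence per optical density. Rescue by the active ribozyme alone points to cleavage. Expect only a modest ratio unless CymR also regulates GFP.

This fix is established for just one promoter and tRNA, so yours needs these controls. A native leader is an untried substitute.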